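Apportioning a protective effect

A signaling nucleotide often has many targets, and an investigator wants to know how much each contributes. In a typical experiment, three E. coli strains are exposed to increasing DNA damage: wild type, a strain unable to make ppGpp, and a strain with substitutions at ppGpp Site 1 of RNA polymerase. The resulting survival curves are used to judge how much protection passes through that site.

A quick reading can label the dominant route as minor, because it assumes that the substitutions abolish the site. The traditional allele, β′ R362A R417A K615A with ωΔ2–5, came from low-resolution structures and spares most of the guanine pocket. Its phenotype is mild, possibly because some binding persists.

Start instead from the elongation complex structure, and sort the contacts into base, sugar and phosphate groups. Remove guanine packing with β′ I619A, base recognition with D622A and Q623A, and a backbone contact with K615A. Leave ω intact. This combination brings damage sensitivity close to that of ppGpp-null cells.

Next, verify inactivation. Titrate purified elongation complexes against 0.1 µM radiolabeled ppGpp and measure the bound fraction on nitrocellulose. Wild type should give a rising curve, while mutant binding should be too weak to fit. Because the altered polymerase itself pauses less, also confirm that it adds no sensitivity in a ppGpp-null background.

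For other nucleotide-binding sites, targeting base contacts is a design hypothesis that needs its own binding test.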